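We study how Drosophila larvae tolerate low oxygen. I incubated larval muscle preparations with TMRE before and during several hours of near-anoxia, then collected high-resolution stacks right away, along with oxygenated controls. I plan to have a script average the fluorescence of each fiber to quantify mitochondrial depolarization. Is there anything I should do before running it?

Look through the slices for bright puncta first. In hypoxic worm muscle, TMRE stains mitochondrial protein aggregates, which can raise averages and obscure depolarization. Whether flies behave likewise is uncertain.

If puncta are absent, measure normally. If they are present, detect them identically in both groups, enlarge them by one resolution width, and delete them from a mask that includes dim mitochondria. Compare the remaining median per larva with same-day controls, and count puncta separately. Verify with an aggregate marker that you are not discarding polarized fragments, and check that FCCP abolishes the remaining fluorescence.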